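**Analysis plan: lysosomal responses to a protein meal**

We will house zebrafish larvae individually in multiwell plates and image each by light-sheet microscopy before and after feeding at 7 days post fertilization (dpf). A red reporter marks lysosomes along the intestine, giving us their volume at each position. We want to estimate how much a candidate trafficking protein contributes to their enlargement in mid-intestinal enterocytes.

**Treatment.** At 6 dpf, siblings will be randomized to wells containing 20 µM ordinary targeting or control morpholino. Exposure will begin 24 hours before feeding and continue through imaging, including in the mounting medium. If the protein is stable, we will allow about 48 hours. Egg injection would have largely worn off, whereas pinocytosis from the lumen delivers enough oligo for partial knockdown without a carrier.

**Primary comparison.** We will subtract each larva's baseline volume from its post-meal volume and compare these changes between treatments. Only the pinocytic mid-intestinal segment, mapped with fluorescein-tagged oligo in separate siblings, will be scored. Averaging along the whole gut would dilute the effect with cells that received no oligo.

**Validation.** Because this route has been tested on few genes, we will quantify target protein in that segment by immunostaining. We will also require agreement with an independent oligo, dose dependence, and unchanged intake and transit of fluorescent microspheres.

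**Interpretation.** Estimates will describe partial depletion. A null result will not establish that the protein is dispensable.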